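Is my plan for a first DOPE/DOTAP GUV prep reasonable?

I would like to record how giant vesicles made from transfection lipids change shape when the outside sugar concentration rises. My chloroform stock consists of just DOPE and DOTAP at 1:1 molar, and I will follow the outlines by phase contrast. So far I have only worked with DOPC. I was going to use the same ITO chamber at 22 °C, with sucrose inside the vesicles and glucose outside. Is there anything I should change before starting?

Yes, the plan is reasonable, and you can start at 22 °C.

These two lipids do need special handling when they are combined with about 5 mol% of an aromatic dye. The dye encourages junctions between bilayers at ambient temperature, and those blends are electroformed near 3 °C. Your stock has no dye. Equimolar DOPE/DOTAP by itself stays lamellar from 4 to 60 °C and is fluid on the bench, so that reason for chilling is absent.

I would proceed like this:

1. Clean the ITO with nitrogen plasma, and spread around 15 µL of stock at roughly 1 mg/mL as evenly as you can.
2. Give the slides 15 minutes under vacuum to draw off the solvent.
3. Close the chamber around a 1 mm spacer and load 150 mM sucrose.
4. Swell at room temperature for about three hours, beginning with your DOPC field settings. Charged films can need some tuning, so increase the amplitude gradually in later runs if the harvest is sparse. Note the diameters as you go.
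5. Meanwhile, cover the viewing glass with 1 mg/mL avidin for 10 minutes and rinse it. Cationic membranes tend to stick to bare glass, which would distort the shapes you want to measure.
6. Move the sample into glucose of equal osmolarity and leave it for half an hour. The sugar difference both sinks the vesicles and makes them visible in phase contrast.
7. Choose settled vesicles with a single clean outline, record a baseline, and then raise the external sugar concentration.

A lamellar film does not guarantee a high yield on every rig, so inspect the first batch before booking a long imaging session. If it disappoints, look at the usual causes, such as a thick film, poor electrical contacts, old lipid or mismatched solutions.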